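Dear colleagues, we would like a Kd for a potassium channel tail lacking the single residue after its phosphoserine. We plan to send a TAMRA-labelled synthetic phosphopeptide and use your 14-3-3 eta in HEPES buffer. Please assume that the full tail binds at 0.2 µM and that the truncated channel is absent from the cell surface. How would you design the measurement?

Thank you for the details. Your evidence about this mutant comes from a process with several steps, and your measurement isolates one. When a structural part serves several steps, removing it makes whichever one you had in mind look indispensable. The S94A mutation in the regulator YAP does this: used to test dependence on one partner, TEAD, it also weakens association with SRF, and so can falsely implicate TEAD.

Your deleted residue is used by both the kinase and 14-3-3. The cell shows the combined damage, whereas your peptide arrives already phosphorylated. Designing around a near-total loss of affinity could make us miss the lower half of the curve.

For this kind of tail, expect a phosphopeptide only about 3- to 23-fold weaker than its parent, and possibly tighter than a related native motif that works. We would therefore plan for 0.6 to 5 µM. We will titrate 10 nM peptide with 1 nM to 100 µM protein, so please include the parent and unphosphorylated controls. To explain the trafficking defect, measure phosphorylation separately on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine lanes.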